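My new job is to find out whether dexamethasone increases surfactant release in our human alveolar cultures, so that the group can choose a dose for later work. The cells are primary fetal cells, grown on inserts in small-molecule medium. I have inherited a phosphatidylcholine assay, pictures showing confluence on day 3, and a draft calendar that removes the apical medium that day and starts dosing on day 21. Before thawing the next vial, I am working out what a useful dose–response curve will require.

Surfactant release depends on having type II cells to do the releasing, and this calendar would leave me short of them. They mostly accumulate after the sheet closes, and they do so better submerged. If I lift on day 3, a flat curve could mean either an ineffective drug or too few responding cells.

I will keep medium in both chambers through day 14, feeding every two to three days. Then I will remove the apical medium and allow a week for junctions and surfactant production to mature. Dosing can still begin on day 21.

The evidence for those dates is narrow, so I will first check our lot with submerged inserts on days 3, 7, 14, and 21. I will calculate 100 × HTII-280+ cells / total nuclei, record positive cells per area, and move the lift to the plateau. SP-B cannot substitute, because nearly all these immature cells express it.

For the dose curve, I will assay phosphatidylcholine in apical washes against vehicle controls on the same schedule. Homogenates would tell me only what the cells contain.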